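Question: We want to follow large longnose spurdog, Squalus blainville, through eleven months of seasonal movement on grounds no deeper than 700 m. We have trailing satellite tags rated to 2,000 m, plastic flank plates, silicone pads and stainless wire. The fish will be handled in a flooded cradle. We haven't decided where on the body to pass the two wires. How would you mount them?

Best answer: Most people would ask first about pressure damage, but your tags are rated to nearly three times the depth of those grounds.

I would think harder about asking living tissue to resist a tug for most of a year. A thin strand concentrates force along a narrow line, and soft tissue can slowly give way ahead of it until there is none left to cross.

Your tag provides the tug, and the tempting site, the muscle towards the rear of the first dorsal fin, offers little flesh. In common spurdog, wires placed there can work out in six to seven months, presumably because of drag. If your species behaves likewise, the final seasons would be missing from your tracks.

What appears to last a year in common spurdog, on limited evidence, is a front wire through the cartilage at the base of the first dorsal spine. Locate that cartilage in a similarly sized carcass, and confirm that a needle can clear the hard spine and the backbone. On the live fish, set a padded plate on each flank with its front hole over the spine's base. Push a hollow needle across, expecting more resistance than muscle gives, then pass a second parallel to it through the muscle behind. Thread and secure the wires. Since the method is unproven in your species, recover whatever early tags you can, and treat any still bearing plates and harness as likely pull-throughs.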